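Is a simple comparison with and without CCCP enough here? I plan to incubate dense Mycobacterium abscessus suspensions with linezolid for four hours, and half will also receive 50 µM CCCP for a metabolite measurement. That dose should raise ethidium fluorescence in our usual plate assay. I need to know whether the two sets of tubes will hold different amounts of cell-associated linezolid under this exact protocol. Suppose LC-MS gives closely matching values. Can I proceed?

The usual approach is to compare CCCP with vehicle, and its weakness appears when a flat result is used to exclude proton-driven pumps. In mycobacteria, a dose that raises ethidium can leave a drug unchanged even though such a transporter limits its accumulation.

You are only asking whether adding CCCP changes linezolid levels in these tubes, and the comparison answers that whatever the mechanism. Split independent cultures, follow your exact protocol, and normalize to an internal standard and cell density. With closely matching values, record no detectable CCCP effect and proceed.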